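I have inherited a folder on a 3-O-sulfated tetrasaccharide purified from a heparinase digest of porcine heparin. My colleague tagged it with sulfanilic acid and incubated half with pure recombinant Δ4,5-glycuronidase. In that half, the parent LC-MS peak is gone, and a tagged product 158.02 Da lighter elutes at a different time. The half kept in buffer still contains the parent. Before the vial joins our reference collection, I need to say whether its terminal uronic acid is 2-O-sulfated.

My first question is which way the digestion went, because the two outcomes deserve different amounts of trust. Tetrasaccharides of this class frequently survive glycuronidase without having a terminal 2-O-sulfate. If I were looking at a survivor, I would leave the position open until I had tried Δ4,5 2-O-sulfatase and checked the absorbance maximum of untagged material.

This compound was cleaved, though, so I have no resistance to explain. A 2-O-sulfate would have blocked the reaction, and the pure recombinant enzyme brings no sulfatase that could have removed one beforehand.

The rest of the folder fits. A loss of 158.02 Da corresponds to an unsulfated unsaturated uronic acid residue. The product has its own retention time, so it did not form in the ion source, and the buffer control rules out simple decay during incubation.

I will label the vial as having a free terminal 2-OH and cite the glycuronidase cleavage. That answers the question without using more sample. I will make no assignment of the internal uronic acid from this experiment.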